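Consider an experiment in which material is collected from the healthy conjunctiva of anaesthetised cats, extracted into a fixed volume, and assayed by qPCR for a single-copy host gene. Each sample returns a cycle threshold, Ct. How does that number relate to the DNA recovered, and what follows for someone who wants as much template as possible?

With doubling each cycle, N starting copies reach a fixed threshold T when N × 2^Ct = T. For two devices, therefore,

N(swab) / N(brush) = 2^(Ct(brush) − Ct(swab)).

In such cats, at least one small, soft flocked swab crosses the threshold about 2.5 cycles before a cervical brush, on average. Since 2^2.5 ≈ 5.7, choosing the brush for its stiffness forfeits roughly four fifths of the obtainable DNA. The equation counts host copies and does not establish better infection detection. To maximise template, collect with that swab, the Copan FLOQSwab.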